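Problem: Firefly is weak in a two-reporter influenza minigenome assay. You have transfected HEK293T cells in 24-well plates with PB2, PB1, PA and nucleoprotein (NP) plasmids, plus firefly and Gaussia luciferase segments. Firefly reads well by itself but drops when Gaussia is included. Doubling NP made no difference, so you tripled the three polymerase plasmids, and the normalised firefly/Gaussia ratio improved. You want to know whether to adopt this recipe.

Check raw firefly before adopting it. Extra polymerase without extra NP can lower both signals, especially the longer firefly reporter, while the normalised ratio improves. NP that was sufficient at baseline may now be scarce, although this explanation is unproven.

1. Compare baseline, extra NP, extra polymerase and all four plasmids raised in proportion, holding total DNA constant. The last is the best first attempt at rescue.
2. Run the reporters separately and together under each recipe.
3. Divide every raw reading by its baseline counterpart.
4. Calculate R = (F together / G together) / (F alone / G alone), using firefly (F) and Gaussia (G) readings from one recipe. Values below one favour Gaussia.
5. If R rises, inspect all four readings, since a fall in firefly alone can raise it. Accept rescue only if raw firefly increases in the two-reporter wells.

Dim polymerase-only wells need not be failed transfections. Judge that from parallel baseline wells, replicate agreement and, ideally, a polymerase-independent control. Disregard R when firefly approaches background.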